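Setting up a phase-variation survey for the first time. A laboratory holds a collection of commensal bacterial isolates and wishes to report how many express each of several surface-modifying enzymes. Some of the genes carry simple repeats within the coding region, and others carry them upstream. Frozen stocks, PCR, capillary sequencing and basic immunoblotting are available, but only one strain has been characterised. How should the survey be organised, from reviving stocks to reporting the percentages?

Use repeat lengths to predict expression and immunoblots to confirm it, piloting on the characterised strain.

- Revive stocks with minimal passage under identical conditions. Take DNA and protein from the same sweep, since single colonies can misrepresent mixtures.
- Amplify each repeat with a proofreading polymerase and sequence both strands. Resolve mixed traces by testing 10 to 20 colonies.
- For coding repeats, translate each sequence, calling proven active lengths ON and disabling frameshifts OFF. Other in-frame lengths may be inactive because they add or remove residues, so leave each unresolved until several isolates are blotted for the modification.
- Upstream repeats often give graded expression, so calibrate each length by blotting, with positive, negative and loading controls.
- Retry failed PCRs with different primers before calling genes absent.

Report ON, OFF, mixed, absent and unresolved counts per gene. Give percentages of both all isolates and gene carriers, with 95% confidence intervals, separating predicted from confirmed expression. Show the predicted active fraction as a range, from ON alone to ON plus unresolved.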